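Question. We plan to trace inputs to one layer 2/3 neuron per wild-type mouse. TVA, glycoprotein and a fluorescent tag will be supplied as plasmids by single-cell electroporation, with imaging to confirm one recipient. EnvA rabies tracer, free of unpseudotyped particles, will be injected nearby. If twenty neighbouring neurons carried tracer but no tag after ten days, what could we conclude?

Model answer. Reading untagged cells as inputs assumes that they cannot admit tracer themselves. Such assumptions fail when a component is present but nominally switched off, because a sensitive process can run on the remainder. With injected Cre-dependent helpers, traces of the entry receptor TVA probably let tracer directly into nearby cells, which then mimic inputs.

That requires the neighbours to carry the TVA gene. Here only one cell receives it, and mice have none of their own, so there is nothing to leak. The twenty neurons can be taken as transsynaptically labelled local inputs. Report the count without subtraction, as a sample of that neuron's presynaptic partners.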